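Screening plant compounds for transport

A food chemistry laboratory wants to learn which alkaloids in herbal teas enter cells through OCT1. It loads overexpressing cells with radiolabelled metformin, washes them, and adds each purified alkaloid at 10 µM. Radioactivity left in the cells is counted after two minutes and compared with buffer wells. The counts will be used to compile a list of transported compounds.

The usual rule accepts only compounds that drive label out. It can miss real substrates, because an incoming substrate may inhibit efflux instead. Retention can roughly double within two minutes, even at concentrations well below the uptake Km. Neither a small S/(Km + S) nor failure to inhibit probe uptake guarantees a small effect, since neither describes the transporter's inner face. Accumulation followed by blockade from inside is one unproven explanation.

Divide the counts in treated cells by those in buffer controls. A ratio below one suggests stimulated exchange. A reproducible ratio above one suggests inhibited efflux and leaves substrate status open, as does a ratio near one. Repeat at 0, 0.5, 2, 5 and 10 minutes, with empty-vector cells alongside. Most importantly, measure each apparently negative alkaloid directly in OCT1 and empty-vector cells before rejecting it.

Evidence for the twofold size is limited to dobutamine with sumatriptan in overexpressing cells. Each alkaloid and probe combination needs its own measurement, and effects should diminish where passive diffusion dominates.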